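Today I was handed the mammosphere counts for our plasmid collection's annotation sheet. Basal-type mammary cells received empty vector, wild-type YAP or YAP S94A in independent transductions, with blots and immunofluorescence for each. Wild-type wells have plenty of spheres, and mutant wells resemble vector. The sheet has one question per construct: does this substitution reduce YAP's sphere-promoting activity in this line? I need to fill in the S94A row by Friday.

S94A and spheres together make me pause over what is being inferred. Trouble comes when someone takes this mutant's failure to mean that TEAD is required. The substitution also weakens association with SRF, and it can eliminate a sphere response that TEAD depletion would increase. For a claim about TEAD, I would need to deplete TEAD in cells expressing wild-type YAP.

But the sheet asks only whether the substitution reduces activity. It assigns nothing to any partner. However many interactions S94A disturbs, comparing it with wild type answers that question directly, so the experiment I have is the right one.

I'll work through it in the ordinary way.

First, I'll check the blots for comparable amounts of wild-type and mutant protein, since a poor transduction could masquerade as lost activity. I'll also check the images for similar nuclear localization.

Second, I'll confirm from the plate records that all wells received the same number of viable single cells, grew for the same time and were scored with the same size cutoff.

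Third, I'll calculate sphere-forming efficiency as spheres divided by cells seeded. I'll average the technical wells so that each independent transduction counts once.

Fourth, I'll subtract the matched vector value from each construct and calculate retained activity as (S94A − vector) / (wild type − vector). That fraction is meaningful only if wild type sits clearly above vector, so I'll keep the raw efficiencies beside it.

Finally, I'll estimate the difference between mutant and wild type across transductions, with a confidence interval.

If the numbers bear out my first look, the row will read, "Yes, S94A reduces YAP's sphere-promoting activity in this line at comparable expression." I don't need any knockdowns to write that, and I can finish with the files already here.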